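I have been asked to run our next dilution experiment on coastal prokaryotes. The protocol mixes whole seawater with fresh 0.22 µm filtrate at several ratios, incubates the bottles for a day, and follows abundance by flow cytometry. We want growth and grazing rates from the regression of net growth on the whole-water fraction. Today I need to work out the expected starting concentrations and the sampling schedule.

My first thought is to multiply abundance by the whole-water fraction, but the diluent brings cells too. About a tenth of coastal prokaryotes slip through these filters, with the share depending on membrane material.

I will plan with N₀ = N × [D + (1 − D) × f], where N is whole-water abundance, D is the whole-water fraction and f is passage. For polyethersulfone I will assume 0.12, allowing 0.09-0.15. My 50%, 20% and 10% bottles should then start near 56%, 30% and 21%. Nominal values would exaggerate growth most in the weakest mixtures, raising both the intercept and the grazing estimate.

That range has a narrow basis, so I will divide filtrate counts by whole-water counts for each batch, with a threshold that captures dim cells. Above all, I need time-zero counts from every bottle to calculate ln(Nₜ/N₀)/t. I will still regress against D, which tracks grazers.

I will also incubate filtrate alone. Its cells are smaller and taxonomically different, so my dilute bottles will hold a somewhat shifted community.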